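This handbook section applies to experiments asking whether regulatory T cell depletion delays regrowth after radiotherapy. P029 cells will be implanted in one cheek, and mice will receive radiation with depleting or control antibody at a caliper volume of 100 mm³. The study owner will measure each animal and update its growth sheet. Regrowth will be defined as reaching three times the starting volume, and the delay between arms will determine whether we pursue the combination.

1. Validate entry size first, because the regrowth threshold depends on it. In irradiated P029 cheeks, one measurer who sees previous entries often records 100 mm³ where CT finds almost nothing, and captures only about 60% of CT change.
2. Intermix entry-stage and vehicle-injected mice, so that tumor-free cheeks provide the comparison.
3. Have someone blind to implantation and past readings measure each cheek twice, reshuffling between rounds to test reproducibility. Record zero for no palpable tumor.
4. Consider blinded caliper enrollment only if the groups separate reproducibly, since overlapping readings can't confirm a tumor.
5. Supply or verify baselines with cone-beam CT and automated left-right comparison, because those volumes are repeatable. Sharper estimates of delay are not guaranteed.
6. With overlap and no scanner, try fixed-day randomization and time to a large absolute size. This avoids the baseline, though its benefit awaits testing.

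Why do the readings mislead? Most likely, the jaws include muscle around small tumors, the formula leaves out thickness, and expectation steers the hand. Define regrowth as tripling only when imaging backs the starting volume.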